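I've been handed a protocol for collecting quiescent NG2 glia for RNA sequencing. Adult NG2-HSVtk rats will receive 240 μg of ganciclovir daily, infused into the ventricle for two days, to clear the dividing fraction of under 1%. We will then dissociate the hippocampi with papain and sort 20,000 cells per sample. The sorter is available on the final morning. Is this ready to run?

The protocol treats dividing and resting cells as fixed groups. But where resting cells are the reserve that replaces losses, steadily killing the dividers can drain the reserve as well.

Our quiescent NG2 glia are that reserve. As neighbours die they will probably start dividing, with ganciclovir still around. We would be budgeting for nearly full yield from tissue that may hold almost none, and the rare survivors would hardly represent normal quiescence.

It isn't ready. I should expect this dose to remove about 85% of the hippocampal population in one day and over 99% in two. Since labs disagree on the extent, I'll check with NG2/Olig2 counts at both times in a few rats. For sequencing, I'll propose using untreated animals and excluding dividing cells at the sorter.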